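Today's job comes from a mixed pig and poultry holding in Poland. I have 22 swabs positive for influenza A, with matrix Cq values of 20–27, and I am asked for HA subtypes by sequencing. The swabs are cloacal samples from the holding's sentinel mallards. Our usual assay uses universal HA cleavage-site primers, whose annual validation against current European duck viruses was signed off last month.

Is there any reason to distrust the universal pair here? It becomes a problem when primers validated mainly in birds are carried over to lineages they fit poorly, as can happen with European swine H1 and H3. Then even strong swabs can fail, and the remedy is to pool a short-amplicon pair for each lineage.

These swabs came from mallards, though, and the assay has just been checked against the viruses that circulate in such birds. Having pigs at the same address does not change that. The loads are also comfortable, so I have no reason to design anything new.

I will run our standard one-step RT-PCR with its positive control, extraction blank and no-template control. I will then purify the products, sequence both strands and assign subtypes against avian references. Any H5 or H7 goes straight through our notification procedure. An isolated failure would get the ordinary troubleshooting, but I expect most of these to type, and I will book the sequencing for the whole batch.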